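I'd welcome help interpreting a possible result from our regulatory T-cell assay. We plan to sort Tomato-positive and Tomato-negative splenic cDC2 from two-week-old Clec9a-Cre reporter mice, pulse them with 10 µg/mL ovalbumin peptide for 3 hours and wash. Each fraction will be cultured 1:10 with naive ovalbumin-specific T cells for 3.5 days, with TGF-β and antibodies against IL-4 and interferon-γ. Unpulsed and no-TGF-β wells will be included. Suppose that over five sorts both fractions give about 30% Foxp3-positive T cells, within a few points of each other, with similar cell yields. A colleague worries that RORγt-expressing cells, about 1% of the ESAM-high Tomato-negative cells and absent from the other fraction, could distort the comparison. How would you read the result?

The concern about RORγt-expressing cells has a reasonable basis, because some antigen-presenting cells of this kind are effective inducers of regulatory T cells. Their numbers matter, however. They form about 1% of the ESAM-high subset and therefore at most 1% of the Tomato-negative fraction. At one dendritic cell per ten T cells, that is no more than one per thousand T cells, among about a hundred times as many other peptide-bearing cells.

To create a false equivalence, these rare cells would have to compensate for a substantial deficit in the rest of their fraction. Raising Foxp3 frequency from 20% to 30%, for example, would require them to account for a third of all Foxp3-positive cells, making each roughly fifty times as productive as an ordinary cDC2. That is implausible when all the cells receive the same peptide and TGF-β is supplied, which removes much of any advantage in antigen handling or TGF-β activation. They would also have to offset the deficit almost exactly over five sorts. A suppressive effect would need similarly disproportionate potency.

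A more relevant limit is that added TGF-β, cytokine blockade and peptide loading bypass some ways in which dendritic cells differ. The assay still depends on their presentation and costimulation, and 30% conversion leaves room for a difference in either direction, but it says little about their unaided ability to induce tolerance. Similar yields also argue against matching percentages concealing different expansion or survival.

Provided the unpulsed and no-TGF-β wells show the expected low induction, the result means that Tomato-positive and Tomato-negative cDC2 support Foxp3 induction comparably under these conditions. The RORγt-expressing cells are very unlikely to distort that comparison, and removing them is unnecessary for this conclusion. Equivalence in vivo and the suppressive function of the induced cells remain separate questions.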